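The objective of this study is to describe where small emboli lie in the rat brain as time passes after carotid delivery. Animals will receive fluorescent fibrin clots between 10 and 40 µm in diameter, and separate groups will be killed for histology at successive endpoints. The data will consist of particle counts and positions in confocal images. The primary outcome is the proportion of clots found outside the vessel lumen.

Conventional schedules space endpoints over several days, following mouse work, and risk leaving this outcome unmeasurable. Rats can clear clots of this size from both vasculature and parenchyma within one day.

Endpoints will instead be set by a preliminary series taken immediately and after 1, 3, 6 and 24 hours. This check is necessary because the supporting evidence is narrow and the intervals are unvalidated.

Every animal will also receive a small, defined dose of differently colored polystyrene beads. Scarce or absent beads will trigger exclusion for failed delivery. Persistence will be estimated by dividing each group's clot-to-bead ratio by that of the immediate group, acknowledging possible inflation from fragments. Main endpoints will fall where clots remain numerous enough to score.

Intravenous lectin and laminin staining will distinguish particles in the lumen, outside it but within the basement membrane, and beyond that membrane. Where no clots are found, we will state the volume examined and treat the proportion as undefined. Extravasation over days will be assessed only for beads and reported separately.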